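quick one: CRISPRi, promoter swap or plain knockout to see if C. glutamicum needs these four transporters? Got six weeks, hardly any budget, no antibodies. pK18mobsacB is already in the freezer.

I'd make plain, unmarked knockouts with pK18mobsacB. You already have it, PCR is the only readout needed, and four deletions in parallel should take about four weeks.

1. In weeks one and two, clone in-frame deletions with 700 to 1,000 bp arms, keeping about ten codons at each end to spare neighbouring genes. For ABC transporters, target the permease. Start cloning complementing copies into any shuttle vector you can borrow, ideally with a marker other than kanamycin.

2. In week three, electroporate 1 to 2 µg of plasmid, heat shock at 46 °C for six minutes, and recover for two hours in BHI with sorbitol at 30 °C. Select on 15 to 25 µg/ml kanamycin. If integrants are scarce, prepare the DNA from a dam/dcm-negative E. coli strain.

3. In week four, grow two integrants per gene overnight without antibiotic and plate dilutions on 10% sucrose. Check that these integrants are sucrose sensitive, since sacB often mutates. Screen about 24 kanamycin-sensitive colonies per gene with primers outside the arms.

4. Use the last two weeks to compare growth in BHI and CGXII with 2% glucose or the relevant substrate. If a gene gives only wild-type revertants, screen about 50 and repeat with the complementing copy present. Deletion only with that copy may just mean that a viable mutant is hard to recover, so try curing the plasmid from the deleted strain before calling the gene essential.

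If you can guess what a transporter imports, supplement the sucrose plates with something that bypasses it, so you don't lose a viable mutant. Bear in mind that healthy single mutants can also reflect redundancy, so related transporters may need a double deletion.

CRISPRi is the better fallback for a gene that won't delete, and a quicker first screen if a neighbour has it working, but it also silences downstream genes and a negative result needs RT-qPCR. I'd only swap a promoter if you later need tunable depletion, because leaky expression can supply enough transporter to hide the phenotype.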